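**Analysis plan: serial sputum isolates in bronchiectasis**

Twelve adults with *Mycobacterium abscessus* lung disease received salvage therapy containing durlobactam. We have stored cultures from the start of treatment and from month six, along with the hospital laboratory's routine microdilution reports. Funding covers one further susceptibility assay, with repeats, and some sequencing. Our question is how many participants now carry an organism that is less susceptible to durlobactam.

The assay budget will go to agar dilution for all twelve pairs. Matching broth MICs will not count as evidence of stability, because broth may shift twofold or less even when PonA1 loss raises the agar MIC over sixteenfold.

We will spot 15 µL of each culture, adjusted to OD600 0.05, onto 7H10 agar in 48-well plates containing no drug or doubling concentrations from 1 through 128 mg/L. Pairs will share a run with the type strain, whose expected MIC is about 8 mg/L. Plates will be read after five days at 37 °C for the lowest concentration that stops visible growth. Temperature and rules for haze and stray colonies will be validated beforehand.

A participant meets the endpoint if the month-six MIC divided by the starting MIC is at least four, an independent repeat agrees, and sequencing confirms relatedness. We will inspect *ponA1* without requiring a mutation.

This endpoint is a research definition with unknown clinical consequences. Because the discrepancy is established only in one laboratory lineage, we will present broth ratios alongside it.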